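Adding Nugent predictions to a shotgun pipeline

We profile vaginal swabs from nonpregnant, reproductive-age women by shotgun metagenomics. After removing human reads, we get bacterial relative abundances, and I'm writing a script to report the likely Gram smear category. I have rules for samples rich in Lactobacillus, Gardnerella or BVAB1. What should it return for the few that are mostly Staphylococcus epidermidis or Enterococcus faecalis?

Return "most likely 0–3" for both, and base the script's lookup table on paired smear results for each subtype. Coding the Nugent rules directly would yield 4–6, because a lack of lactobacilli contributes four points while cocci contribute nothing. These communities most often score a category below that. Shotgun abundances, like 16S abundances, are proportions and cannot tell you how many rods a microscopist will see.

Map your taxa onto VALENCIA's names, then select the centroid maximizing θ = Σpq / (Σp² + Σq² − Σpq), where p holds sample proportions and q holds centroid proportions. Flag poor fits and near ties. Give IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) their own rows, since the wider IV-C group has mixed scores.

The expectation comes from sparse 16S data in US women, so validate it for your pipeline against blinded smears, tracking distinct participants as well as swabs. Have conflicting slides recounted for rods and cocci separately. Your report should also say that higher scores occur and that low scores don't prove Lactobacillus dominance.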